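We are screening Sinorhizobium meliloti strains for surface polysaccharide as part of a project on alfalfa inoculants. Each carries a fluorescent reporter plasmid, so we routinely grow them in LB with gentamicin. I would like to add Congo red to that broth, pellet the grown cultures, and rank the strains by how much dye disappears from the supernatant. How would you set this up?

A supernatant reading counts all pelleted dye as bound, whatever brought it down. Gentamicin can precipitate Congo red, so your routine broth could distort the ranking. A matching blank may not compensate, because cells may change the amount precipitated.

Use gentamicin for the starter cultures, then pellet them and resuspend in antibiotic-free broth. Inoculate at equal densities, and omit the drug from all assay cultures and controls. The interference is known only qualitatively, so incubate and spin your final medium without cells to confirm that its dye stays dissolved.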